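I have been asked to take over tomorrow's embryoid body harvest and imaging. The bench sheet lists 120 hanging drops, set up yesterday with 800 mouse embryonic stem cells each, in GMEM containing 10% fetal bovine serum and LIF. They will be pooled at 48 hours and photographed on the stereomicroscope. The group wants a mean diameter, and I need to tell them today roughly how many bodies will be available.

The number of aggregates a culture forms depends on its medium and vessel together. Drops of this cell number typically give several unequal aggregates when the medium is serum-free N2B27. Mine contain serum and LIF, in which the cells collect into one body, so the ordinary estimate applies. I will tell the group to expect about 120, less transfer losses, each founded by roughly 800 cells. Tomorrow I will pool them, photograph them with our usual magnification and debris cutoff, and report the count with the mean diameter and its spread.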